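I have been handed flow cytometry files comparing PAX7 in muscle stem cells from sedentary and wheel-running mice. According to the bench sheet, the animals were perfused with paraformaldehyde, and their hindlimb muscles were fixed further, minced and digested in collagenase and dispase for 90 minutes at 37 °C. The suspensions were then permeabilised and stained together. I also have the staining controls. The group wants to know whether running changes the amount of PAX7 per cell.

Data like these come from cells freed by warm enzymes, so they record the state in the animal plus anything the cells did during release. In living muscle, that addition matters. Digestion activates the stress kinases p38 and JNK within 40 minutes, pushing stem cells towards activation and death. If I needed potent live cells, I would inhibit both kinases from harvest through sorting and digest only briefly, although even that would not stop the early fall in PAX7.

These muscles, however, were fixed before they met any enzyme. Fixed cells cannot mount a kinase response, so the 90 minutes did not activate them, and inhibitors would have had nothing to do. The preparation suits the question.

I will analyse the files in the ordinary way. I will gate single cells, set the PAX7 threshold from the staining controls and take the median intensity of the positive population for each mouse. Then I will compare runners with sedentary animals, treating each mouse as one replicate.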